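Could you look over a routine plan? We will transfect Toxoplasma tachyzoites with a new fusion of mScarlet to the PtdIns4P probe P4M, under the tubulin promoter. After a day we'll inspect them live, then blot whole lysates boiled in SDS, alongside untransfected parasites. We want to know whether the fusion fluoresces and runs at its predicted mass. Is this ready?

You will be filling live cells with something that grips a working lipid, and reagents of that sort can alter what they report. A proteasome inhibitor added to preserve a protein, for instance, can weaken the very partnership being sought.

Strongly expressed P4M often creates a bright apical cluster of small vesicles carrying dense granule cargo, probably by withholding the lipid from its usual job. It resembles the Golgi, and the parasites grow normally. Mapping native pools therefore takes a weaker or dimmer probe, with cargo checked against probe-free parasites.

To mislead you, however, the cluster would have to bear on your question. It may well form, but gathering a protein into one spot neither changes its mass nor makes a dark protein fluoresce. Go ahead as written. Look for red signal above the untransfected background, and for a band of the predicted size that the control lacks.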